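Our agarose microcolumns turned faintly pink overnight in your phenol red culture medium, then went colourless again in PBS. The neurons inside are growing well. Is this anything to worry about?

No, this is normal. Agarose is mostly water, so phenol red diffuses into it from the medium and washes out again in PBS. The loss of colour shows that the dye isn't being retained, and with the neurons growing well, you can carry on as you are.

If you plan live fluorescence imaging, a couple of changes of warm, phenol red-free medium or imaging buffer will reduce background and be kinder to the neurons than a long soak in PBS.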